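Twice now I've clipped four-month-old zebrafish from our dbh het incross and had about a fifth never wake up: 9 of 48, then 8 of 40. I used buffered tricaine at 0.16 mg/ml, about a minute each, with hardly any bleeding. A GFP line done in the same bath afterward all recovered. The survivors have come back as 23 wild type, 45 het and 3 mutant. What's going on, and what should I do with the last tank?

The fish that died were almost certainly your homozygous mutants. Adult dbh mutants look healthy but often die after tricaine at the routine 0.16 mg/ml. Of 88 fish you'd expect about 22, and your 3 survivors plus 17 deaths make 20, while wild types and hets are right on ratio. The mechanism is unknown, but without dbh they can't make norepinephrine or epinephrine, so my best guess is that their circulation can't recover. Handling stress may also contribute. If you kept any carcasses, genotyping them will confirm who died.

Clip the last tank in 0.08 mg/ml buffered tricaine from the first fish, since any could be a mutant. That's 4 ml of 4 mg/ml stock plus 196 ml of system water. Mutants generally survive this dose, but the margin is uncertain, so do about eight, without chasing them, and wait overnight before doing the rest. Stop if any die.

Anesthetize one at a time, allow for slower induction, and clip as soon as the fish loses balance and ignores a gentle tail pinch while its gills still move regularly. Don't strengthen the bath for slow ones. Recover each in well-aerated system water at 28 °C. If the gills aren't moving, immediately pipette fresh water gently through the mouth and keep going for several minutes. Freeze tissue from any that die, and tell your vet about the losses when you clear the change of method.

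If a fish stays responsive, let it recover unclipped and use a skin swab later without anesthetic. Hold it in a wet net on a wet sponge, stroke a sterile swab along the flank toward the tail five to ten times, and return it straight to water. Try it first on a few known hets to check that your PCR works with the lower DNA yield. I wouldn't assume that cooling or another anesthetic is safer, since those can depress the heart too.

For future generations, genotype by larval tail biopsy at about three days and raise the mutants separately, with spares. Keep the line through hets, since mutants also sometimes die around mating. It's also worth rerunning the DNA from your three surviving mutants before building on them, in case any are miscalled hets.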